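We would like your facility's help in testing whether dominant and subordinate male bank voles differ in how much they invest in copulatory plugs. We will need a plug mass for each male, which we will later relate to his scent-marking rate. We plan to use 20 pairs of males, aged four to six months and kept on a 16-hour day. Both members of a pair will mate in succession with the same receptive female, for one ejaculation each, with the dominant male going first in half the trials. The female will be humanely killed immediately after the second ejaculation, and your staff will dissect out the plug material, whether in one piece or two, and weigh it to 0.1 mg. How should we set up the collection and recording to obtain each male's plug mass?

Your analysis needs each weighed mass to be one male's whole deposit, so the first issue is whether that survives a second mating.

If we find two pieces, we could assign the deeper one to the first male. However, a second male's intromissions can loosen or expel an earlier plug, and a single plug can break. Two pieces need not represent two males, while one piece could be the second male's plug or both fused together.

Could the loss be small enough to ignore? Assume, for illustration, a 30 mg plug and a 20% status difference, giving 30 × 0.2 = 6 mg. Losing half the first plug removes 15 mg, whereas losing a tenth removes 3 mg. The answer depends on a fraction that we could not measure at dissection, and weighing to 0.1 mg does not help.

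Balancing mating order spreads order effects across ranks, but cannot recover the individual values you need to relate to scent marking. Genotyping would identify sperm, whereas plug mass is mostly accessory gland protein, and it could not account for missing material. Removing the first plug between matings would establish ownership, but risks incomplete recovery and disturbing the second mating.

No collection or recording scheme will therefore reliably give each male's plug mass from the planned matings. Give each male his own receptive female for one ejaculation, then have her humanely killed immediately. This requires 20 × 2 = 40 females instead of 20, so your ethical approval must cover the increase. Keep the males' pairings and balance which is tested first.

We would dissect at a fixed interval, blind to rank, and promptly weigh all plug material, recording male, pair, female, body masses, times and number of pieces. You can then compare ranks within pairs. I am confident this will give attributable masses, although it measures investment in an unmated female, and whether rank matters remains open.

As precautions, match females within each pair for size and reproductive history, and give every male the same exposure to his rival's cues, since perceived competition may alter investment.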